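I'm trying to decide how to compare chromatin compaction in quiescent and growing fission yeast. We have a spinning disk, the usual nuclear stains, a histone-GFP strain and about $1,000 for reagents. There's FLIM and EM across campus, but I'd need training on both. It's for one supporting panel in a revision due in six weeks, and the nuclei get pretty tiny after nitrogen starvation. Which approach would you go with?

I'd use the spinning disk to measure the distance between two tagged loci on one chromosome arm. Request a published lacO/tetO strain now, since histone-GFP or DAPI intensity largely reflects nuclear shrinkage.

Compare growing cells with cells starved of nitrogen for 24 hours, using a prototrophic background. Take live stacks at 0.2 µm steps, correct color offset with beads, and measure about 100 cells in each of three cultures. Report nuclear size too, and remember that growing cells are mostly G2 while starved cells are mostly G1.

Meanwhile, image your histone-GFP strain. If the other hasn't arrived within two weeks, report chromatin volume per genome copy, which may suffice for a supporting panel. I'd only pursue FLIM or EM if the reviewer asked and the facility could run it.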